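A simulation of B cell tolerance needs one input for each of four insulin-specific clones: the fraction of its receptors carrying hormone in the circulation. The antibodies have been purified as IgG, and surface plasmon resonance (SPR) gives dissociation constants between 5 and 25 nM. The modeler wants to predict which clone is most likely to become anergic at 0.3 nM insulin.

At concentration C, binding balances release when kon × C × (1 − f) = koff × f, so occupancy is f = C/(C + KD). Those constants must describe the membrane receptor. SPR measured soluble IgG, and limited evidence shows that close rankings can reverse between formats, even with monomeric antigen.

Therefore, express each clone on B cells, gate on equal receptor levels, and titrate insulin. Estimate occupancy as background-subtracted signal at 0.3 nM divided by that at saturation. Because washing removes some antigen, also measure dissociation with excess unlabeled insulin. Build the simulation on these cellular values.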